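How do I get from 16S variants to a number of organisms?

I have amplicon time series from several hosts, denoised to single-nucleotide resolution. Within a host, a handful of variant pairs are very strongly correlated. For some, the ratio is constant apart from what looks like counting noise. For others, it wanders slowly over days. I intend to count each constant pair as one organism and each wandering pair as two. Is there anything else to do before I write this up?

Yes, check those pairs against genomes, because either call could be backwards. Two species occupying one microhabitat can hold a ratio steady to within counting noise. Two gene copies from one cell can wander when coexisting strains carry them in different proportions.

Keep as candidates the pairs that correlate in both counts and proportions. Classify each sequence with a curated reference and calculate the pair's identity. Then, most importantly, BLAST both against whole genomes of the assigned taxa and their relatives, recording each variant's best full-length hit per genome. A database with one 16S per species hides the copies you need.

Merge a tightly covarying pair when both match exactly at separate loci in one genome. Check that the read ratio fits the copy ratio and that neither is ever abundant alone. Keep two organisms when each matches its own taxon closely and the other's poorly, well beyond the roughly 1% or less usual among copies. If close variants never appear in one genome, give both counts, since drafts collapse copies and your strain may be unsequenced.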